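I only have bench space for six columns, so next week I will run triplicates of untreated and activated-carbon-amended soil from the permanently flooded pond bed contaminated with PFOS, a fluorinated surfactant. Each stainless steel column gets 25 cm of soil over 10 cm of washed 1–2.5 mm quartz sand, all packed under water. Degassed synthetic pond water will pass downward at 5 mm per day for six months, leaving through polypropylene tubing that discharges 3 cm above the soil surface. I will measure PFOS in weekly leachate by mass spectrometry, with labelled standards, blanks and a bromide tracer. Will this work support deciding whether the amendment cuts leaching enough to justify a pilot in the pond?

PFOS collects at air-water interfaces, so the first question is whether your columns could hold air that the pond bed does not. Fine soil over freely draining coarse sand could leave the sand unsaturated and trap PFOS on its way out. Your outlet, though, sits 3 cm above the soil, keeping both layers under positive water pressure. With underwater packing and degassed feed, they should stay saturated, as the pond bed does.

After leaving the soil, PFOS passes sand, steel and tubing, any of which might retain some. Washed coarse quartz has little surface area and a negative charge at ordinary pond pH, so it binds the anion weakly. Stainless steel and polypropylene are suitable materials, and both treatments meet the same surfaces. Your blanks will reveal background contamination, while labelled standards correct for differences in signal if the carbon also strips dissolved organic matter.

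Next comes whether enough water will pass. At 5 mm per day, six months supplies about 900 mm. Assuming a porosity near one half, the soil holds 125 mm, so you will replace its water about seven times, with the sand adding roughly eight days of travel. That could be too little if you were waiting for PFOS to cross clean soil, but yours is already contaminated, so it should emerge within the first few weeks. Water also spends about 25 days in the soil, giving the carbon ample contact, and bromide will expose any shortcut along the walls.

Finally, triplicates limit precision. If columns vary by 20 percent, the standard error of the treatment difference is around 16 percent. That would obscure a marginal benefit, but the severalfold reduction that would make a pilot worthwhile should stand out clearly.

Yes, I am confident this design can support the decision on a pond pilot. Set up the six columns next week as planned.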